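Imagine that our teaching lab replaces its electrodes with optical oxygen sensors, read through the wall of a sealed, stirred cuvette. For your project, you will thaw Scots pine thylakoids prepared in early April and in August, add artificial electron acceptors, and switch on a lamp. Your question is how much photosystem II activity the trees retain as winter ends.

Most people would use air-saturated buffer and subtract the dark slope, but that leaves light-driven oxygen uptake uncorrected. Thawed pine thylakoids can show such uptake even with acceptors, especially in early spring. We know this from Clark electrodes, but your sensor also reads production minus consumption, so working PSII could look dead here too.

Bubble nitrogen until you read zero, add the membranes, bubble back to zero, then seal and illuminate. Evolved oxygen could feed uptake again. So purge April and August identically, and report both as net yields.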